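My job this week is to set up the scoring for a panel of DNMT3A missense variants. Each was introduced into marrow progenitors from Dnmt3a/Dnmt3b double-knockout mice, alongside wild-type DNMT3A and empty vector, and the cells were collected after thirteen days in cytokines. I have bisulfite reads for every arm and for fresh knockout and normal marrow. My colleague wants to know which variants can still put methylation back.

Could anything besides the introduced enzyme raise methylation in these wells? It could if the host cells had functional DNMT3A of their own. A Dnmt3b single knockout, for instance, climbs partway back during cytokine expansion, apparently because DNMT3A remains abundant. But these hosts lack Dnmt3a too. I expect empty vector to sit close to fresh knockout, and the standard scoring will do.

I'll pick the hypomethylated regions from the two fresh groups and average over them in each sample. With M for fresh knockout and W for normal marrow, each culture scores (sample − M)/(W − M). Empty vector should come out near zero, and wild-type DNMT3A will show how much a fully active enzyme achieves in thirteen days.

Then I'll compare each variant with those two arms, treating donor mice as the replicates and adjusting for the number of variants. My usual genotype check, read coverage across the deleted exons, will flag cells that escaped deletion. I see no reason to request an extra pilot or more animals, so I can start on the ranking.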